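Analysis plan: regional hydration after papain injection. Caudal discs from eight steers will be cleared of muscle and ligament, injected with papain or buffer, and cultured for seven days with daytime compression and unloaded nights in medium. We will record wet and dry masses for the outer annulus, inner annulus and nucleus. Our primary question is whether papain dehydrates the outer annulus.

Each tail will also supply a day 0 disc, sampled at dissection, with all three groups randomized and washing standardized. Control outer annulus can swell in culture, so comparison with buffer alone could make normally hydrated papain discs appear dehydrated.

Cultured discs will be harvested after overnight recovery. About 50 mg per region will be weighed immediately and lyophilized to constant mass. Water (%) equals 100 × (wet − dry)/wet.

For each region, we will estimate buffer minus day 0, papain minus day 0, and papain minus buffer, accounting for animal and adjusting confidence intervals for multiple comparisons. A match requires the interval to lie within a margin fixed beforehand.

Papain below day 0 will support dehydration. Buffer above day 0 with papain matching it will be reported as a lack of culture-associated swelling, without claiming protection. If buffer rises and papain falls, we will report both contributions. Tissue and medium glycosaminoglycan will verify digestion.

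Because findings differ among laboratories, a fresh-versus-buffer pilot will check for swelling and confirm our sample size.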